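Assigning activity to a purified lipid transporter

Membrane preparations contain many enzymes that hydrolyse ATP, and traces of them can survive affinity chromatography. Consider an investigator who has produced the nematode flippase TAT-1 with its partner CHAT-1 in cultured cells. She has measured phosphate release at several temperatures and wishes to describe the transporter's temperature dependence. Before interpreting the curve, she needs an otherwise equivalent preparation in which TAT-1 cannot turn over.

An informative control removes catalysis while preserving the amount of complex. Substituting the phosphorylated aspartate may fail the second requirement, because expression of both subunits can fall steeply. Associated contaminants then disappear along with the transporter, and either loss could explain a lower rate.

The preferred substitution is glutamate to glutamine in the actuator domain, which blocks dephosphorylation. Yeast Drs2p–Cdc50p illustrates the distinction: D560N gives very little complex, while E342Q gives wild-type quantities. The cause of the shortage is unproven, and other pumps or hosts may escape it.

The investigator should therefore begin with small parallel cultures and examine both subunits on blots of equal membrane protein. She then compares trial eluates, each representing the same amount of culture, with a wild-type dilution series:

r = mutant yield per litre ÷ wild-type yield per litre

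Required culture volume = wild-type volume ÷ r

An impractical volume calls for a different mutant. At each temperature, transporter activity is the increment produced by activating lipid. A sound control lacks this increment while retaining a similar background.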